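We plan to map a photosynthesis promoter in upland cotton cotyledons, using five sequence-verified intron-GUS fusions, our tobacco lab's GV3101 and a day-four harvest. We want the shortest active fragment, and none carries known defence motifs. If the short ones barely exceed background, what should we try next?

Best answer: Most people would suspect the cloning, but your sequencing covers that. Look at the delivery, a borrowed routine applied to living tissue before you measure it. Cells react to preparation, and the reading then partly describes the protocol. Merely washing certain cultured astrocytes into serum-free saline changes their calcium signals enough to hide a genetic difference.

Your preparation is an infection, so ask how much it delivers and how much it provokes. The ranking has to be measured, and its cause is unknown. In cotton, GV3101 provokes little but can forfeit about 90% of the attainable signal, so working fragments may look dead.

Move the whole series into LBA4404, which gives roughly ten times the activity of GV3101 and four times that of EHA105, on limited evidence. Inoculate at OD600 0.8–1.0 with 165 µM acetosyringone, and subtract a promoterless control in the same strain. LBA4404 also raises wound-responsive transcription, as does Silwet L-77, so compare the wound marker GhWRKY40 with untreated seedlings. If a key fragment proves stress-responsive, repeat that comparison using EHA105 with 0.01% Tween 20.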